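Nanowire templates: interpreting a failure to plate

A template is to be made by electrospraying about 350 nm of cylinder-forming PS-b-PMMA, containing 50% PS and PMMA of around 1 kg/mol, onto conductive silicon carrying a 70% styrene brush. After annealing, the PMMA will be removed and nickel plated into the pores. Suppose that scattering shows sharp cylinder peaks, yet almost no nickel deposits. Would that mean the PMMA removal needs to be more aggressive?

That result would not by itself show incomplete removal. Plating needs channels that reach the electrode, and these cylinders may well run parallel to it. In electrosprayed PS-b-PMMA roughly 300 nm thick, with about half its mass as very short homopolymer, well-ordered cylinders lie horizontally on a 69% styrene brush. Rules for neat copolymer predict vertical ones there, so neither the brush specification nor the sharpness of the peaks guarantees a path through the film. Harsher etching cannot turn a horizontal channel upright.

Take an annealed, unplated piece and establish the cylinder direction from its two-dimensional GISAXS pattern. Then cleave it and follow the domains from the surface to the silicon by SEM.

If the cylinders span the film vertically, move on to residual PMMA, pore wetting, electrical contact, and brush or oxide blocking the pore bottoms. If they are horizontal or mixed, leave the removal step alone and try other brush compositions or anneals with the same blend. Resume plating when a cross section shows cylinders running all the way down.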